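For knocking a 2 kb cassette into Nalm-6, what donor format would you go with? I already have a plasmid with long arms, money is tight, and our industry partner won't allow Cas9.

I'd use your long-arm plasmid, linearised, without a nuclease. Nalm-6 is unusually good at homologous recombination, so conventional targeting is realistic. Short-arm PCR products and single-stranded donors generally need a targeted break.

1. Check that the arms are roughly 2 to 4 kb each and flank a selectable marker. If the gene is expressed, a promoterless marker greatly enriches for correct clones. Otherwise, add a diphtheria toxin A cassette outside one arm.
2. Cut once in the backbone and clean up the DNA.
3. Nucleofect two million log-phase cells with about 2 µg, using the supplier's Nalm-6 settings. Run several reactions to get independent clones.
4. After 24 to 48 hours, plate into 96-well plates at both 1,000 and 10,000 cells per well. Start near 0.5 µg/mL puromycin or 400 µg/mL hygromycin, confirmed by a kill curve.
5. After two to three weeks, screen 100 to 200 clones by PCR with one primer outside the arm, planning for a few percent positives. Confirm both junctions and a single copy.

If that yields nothing, TALENs with the same donor are the next step, and they also help if you need both alleles. An AAV donor is nuclease-free, but costs more and needs shorter arms. Ask your partner before buying either, because a licensing objection to Cas9 may extend to other tools.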